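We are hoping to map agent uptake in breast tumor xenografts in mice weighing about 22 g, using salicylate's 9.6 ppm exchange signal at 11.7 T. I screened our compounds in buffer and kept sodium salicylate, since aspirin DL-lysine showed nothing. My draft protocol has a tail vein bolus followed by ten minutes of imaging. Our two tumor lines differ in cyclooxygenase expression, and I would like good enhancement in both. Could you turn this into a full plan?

You rejected aspirin in buffer, where there are no esterases to activate it. Blood and liver convert it to salicylate within minutes, after which delivery can count for more than which compound was visible in the syringe. In healthy mouse kidneys, it can give a faster rise and roughly triple the contrast. That figure is tentative and no advantage is established in tumors, so compare the two in your animals.

1. Make fresh 300 mM aspirin DL-lysine in sterile water (about 98 mg/mL), and equimolar sodium salicylate for the comparison. Confirm tolerability first, because 100 µL supplies roughly 240 mg/kg of aspirin.
2. Record a B0 map, unsaturated images (M0), and baselines at ±9.6 ppm. Saturate at 6 µT for 3 seconds, with a 10-second repetition time.
3. Give 100 µL intravenously and alternate the offsets for 60–70 minutes. Ten minutes is far too short. Include a kidney if possible, where either agent should peak at 30–40 minutes.
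4. Compute ST = 1 − Mz(+9.6 ppm)/M0, with Mz the saturated signal, and subtract the average preinjection ST.
5. Apply a moving average of about 20 images, narrowing it if it distorts the rise in your pilot curves. Check that muscle remains near baseline.
6. Select the agent with the better tumor enhancement. With aspirin, plan on around 6% at one hour. Expect to lose about half of that at 200 mM and three quarters at 150 mM.

Do not read enhancement as cyclooxygenase activity, since most conversion probably happens outside the tumor. Salicylurate and the glucuronides contribute nothing at this offset, but 2,5-dihydroxybenzoate at 8.5 ppm overlaps slightly, and tissue mass spectrometry can check for it. If you need to explain a difference between agents, add T1 correction and a lysine-only control. Aspirin's weaker albumin binding is plausible as a cause, but remains untested.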